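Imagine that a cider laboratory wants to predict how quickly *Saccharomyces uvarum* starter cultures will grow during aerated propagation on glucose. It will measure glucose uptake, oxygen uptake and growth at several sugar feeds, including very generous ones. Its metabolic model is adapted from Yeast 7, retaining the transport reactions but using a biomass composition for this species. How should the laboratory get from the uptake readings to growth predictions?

Cells respire some glucose and ferment the rest at a lower biomass yield. As the fermented share rises, growth stops being linear in glucose uptake. A model constrained only by glucose stays linear, so oxygen must be constrained too.

Those constraints govern what enters the cell, however, and the optimizer can still choose unrealistic internal routes. Changing ATP maintenance alters a demand without removing any route. It follows that a route which inflates growth must itself be interrupted.

In aerobic *S. cerevisiae* simulations with a standardized medium and the iFF708 biomass objective, Yeast 6, Yeast 7 and iAZ900 have such a route: a high-flux loop through mitochondrial aspartate transport that inflates growth at high glucose-to-oxygen ratios. There, the remedy is to close that reaction, r_1117 in Yeast 6 and 7.

Inheriting the reaction does not show that the *S. uvarum* model shares the fault. Constrain both uptakes at the highest measured ratio and maximize growth twice, first with r_1117 open and then with bounds of (0, 0). If growth drops toward the measurement, keep it closed before considering maintenance. If nothing changes, leave it open.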